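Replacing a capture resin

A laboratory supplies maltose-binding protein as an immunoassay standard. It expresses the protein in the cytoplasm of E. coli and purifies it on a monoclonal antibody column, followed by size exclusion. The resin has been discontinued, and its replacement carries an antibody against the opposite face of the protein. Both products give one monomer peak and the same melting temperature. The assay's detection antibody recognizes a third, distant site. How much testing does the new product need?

A routine lot comparison is enough. Changing the column antibody can shift binding at distant epitopes when an antigen is heavily glycosylated, because each antibody may collect a different subset of glycoforms. Protein made in ordinary E. coli cytoplasm lacks those glycans, so there are no such subsets to collect.

Measure the concentration of both lots, run replicate dilution series on one plate with the detection antibody, and confirm that the curves are parallel. Adopt the new resin if relative potency falls within the assay's usual limits.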